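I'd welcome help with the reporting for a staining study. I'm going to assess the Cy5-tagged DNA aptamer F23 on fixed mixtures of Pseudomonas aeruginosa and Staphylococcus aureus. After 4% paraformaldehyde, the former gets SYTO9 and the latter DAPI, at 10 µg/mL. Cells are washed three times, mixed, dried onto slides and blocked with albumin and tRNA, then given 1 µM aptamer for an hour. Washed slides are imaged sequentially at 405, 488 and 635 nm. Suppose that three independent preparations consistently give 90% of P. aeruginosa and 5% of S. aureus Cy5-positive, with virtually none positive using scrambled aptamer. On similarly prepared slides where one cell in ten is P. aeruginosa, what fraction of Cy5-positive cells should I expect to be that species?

The fraction depends on how common each species is, as well as on how often it stains. Your measured rates should carry over because the new slides are prepared in the same way, and 1 µM aptamer should remain in excess at either mixing ratio.

Could the 5% signal on S. aureus be counterstain bleeding into the Cy5 channel? Sequential imaging makes that unlikely, and the scrambled slides carry the same counterstains yet are virtually negative. You should therefore treat it as a real false-positive rate for F23.

Among 1,000 cells, 100 will be P. aeruginosa, and 90 of those will be Cy5-positive. The other 900 will be S. aureus, and 45 of those will be positive. That makes 135 positive cells, with the staphylococci contributing a sizeable share because they are nine times as numerous.

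Report the 90% sensitivity and 95% specificity alongside the mixing ratio. At one cell in ten, expect 90 out of 135, or about two-thirds (67%), of Cy5-positive cells to be P. aeruginosa.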